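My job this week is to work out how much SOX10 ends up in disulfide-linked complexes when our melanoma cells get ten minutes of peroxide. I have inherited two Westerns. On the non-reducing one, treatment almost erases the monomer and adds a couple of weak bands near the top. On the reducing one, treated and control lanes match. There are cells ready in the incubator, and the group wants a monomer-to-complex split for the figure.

The top bands gain far less than the monomer loses, which bothers me. Most SOX10 could still be at monomer size, reversibly modified so that the antibody misses it. The reducing blot cannot tell me, because DTT in the tube would both expose that monomer and break up complexes. A ratio within the non-reducing lane would omit hidden protein too. I need to separate by size first and restore detection afterwards, which means a diagonal gel.

1. I will treat fresh cells and give them, and the controls, 100 mM N-ethylmaleimide (NEM) for five minutes before lysis.
2. I will mix ladder into each lysate to mark the diagonal and run duplicate non-reducing lanes slowly. One lane of each gets blotted directly, giving L = 1 − (treated monomer/control monomer).
3. I will cut out the remaining lanes and soak them in 500 mM DTT for 15 minutes at 65 °C. Incomplete reduction could leave monomer hidden, so I must titrate until the signal stops rising.
4. Each strip then goes across a second gel, under reducing buffer, to be run and blotted.
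5. I will measure the monomer spot on the diagonal, D, and sum the spots level with it that came from larger species, C. Any longer exposures must be unsaturated and brought onto a common scale.

My complex fraction is about C/(C + D). Subtracting it from L roughly gives hidden monomer, provided control SOX10 was all detectable monomer.

For controls, reduced lysates should again show equal totals, and peroxiredoxin 1 dimer should fall below the diagonal. I will also compare reduced samples made with and without NEM, in case it weakens binding.

Masking is an inference from one other protein, so I will let the spots decide. The figure will say semiquantitative, since big complexes may barely enter the gel.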